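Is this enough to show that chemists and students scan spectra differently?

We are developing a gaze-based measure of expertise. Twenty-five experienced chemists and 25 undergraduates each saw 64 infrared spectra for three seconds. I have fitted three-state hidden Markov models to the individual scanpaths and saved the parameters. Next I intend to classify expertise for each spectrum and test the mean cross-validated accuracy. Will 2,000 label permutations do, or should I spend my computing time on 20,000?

Two thousand will do. Spend the spare time refitting the models. Your saved parameters are one outcome of a randomly initialized fit, and a different seed could carry the mean across your significance threshold, even with 64 spectra contributing. Extra permutations only sharpen the p-value for the fits you happened to save.

Settle on ten or more seeds before looking at accuracy. For each one, regenerate all the models, order their three states by the same rule, and run both the classification and the permutations, swapping expertise labels between whole people.

Look at the permuted accuracies first. Your groups are equal, so they should average about a half. Much more points to leakage, which a large feature set magnifies. Begin with just the leading principal component, keep all scaling and training inside the folds, and never standardize chemists and students separately.

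Then show all the seeds, each with its mean, median, permuted baseline and p-value. A mixture of significant and nonsignificant runs means the result is fragile, however good the best looks. Expertise might have a strong enough effect for every run to agree, but you only learn that by refitting, and agreement would still need replicating in new people.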